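A skull window is meant to show the same labelled cortex for months. In young minipigs, however, the skull remodels and the brain tilts, so outer sites slip under bone and expression seems to have failed. Whenever the part in view changes, the change can be credited to the whole.

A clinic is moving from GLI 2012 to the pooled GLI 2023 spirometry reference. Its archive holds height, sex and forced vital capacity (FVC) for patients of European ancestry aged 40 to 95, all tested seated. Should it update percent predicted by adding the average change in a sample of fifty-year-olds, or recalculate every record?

A pooled curve views different people at each age, and bends toward whoever dominates there.

| Minipig | GLI 2023 |
|---|---|
| Months since surgery | Age |
| Cortex in view | Ancestry mix |
| Outer sites hidden | Oldest data dominated by Europeans, who have the largest volumes |
| Apparent loss of label | Apparently slower decline |

Adding the fifty-year-olds' gain would therefore flatter the oldest patients.

GLI 2023 gives each group one weight per sex across all ages, and probably absorbs the changing mix into its curve. The older equations do not bound it. At average height, its FVC exceeds even the 2012 European prediction after about 78 in women and 91 in men, so those patients lose points. Recalculate each record as old percent predicted × old prediction / new prediction, using that patient's age, sex and height.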